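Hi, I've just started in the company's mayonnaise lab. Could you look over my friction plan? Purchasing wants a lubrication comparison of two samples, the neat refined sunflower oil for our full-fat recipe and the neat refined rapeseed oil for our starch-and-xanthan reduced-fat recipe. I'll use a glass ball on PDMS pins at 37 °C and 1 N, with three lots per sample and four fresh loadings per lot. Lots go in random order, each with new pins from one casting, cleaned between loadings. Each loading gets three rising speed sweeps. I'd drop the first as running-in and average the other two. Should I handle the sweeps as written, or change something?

At 37 °C both refined oils are Newtonian liquids with viscosities of roughly 30 to 40 mPa s, rapeseed usually being slightly the thicker. Their molecular relaxation is many orders of magnitude faster than a speed sweep, so neither carries a shear history from one sweep into the next. Discarding the first sweep could lose real information from a mayonnaise, where droplets coalesce and starch granules break down. Here, however, the starch and xanthan belong only to the eventual recipe, and nothing in the cup has a structure to destroy.

What does change early is the contact. The pins seat, the PDMS relaxes under load and oil spreads around the track, mostly during the first minutes. A load of 1 N on millimetre-sized soft contacts gives pressures of a few tenths of a megapascal, too low to thicken the oil and unlikely to cause much wear in twelve lubricated sweeps. The first sweep therefore mainly records the apparatus settling, while the next two represent the oil.

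The slower processes are small by comparison. Triglycerides are bulky and swell PDMS only slightly, and new pins for each lot prevent absorbed oil from passing between samples. Appreciable oxidation at this temperature takes days or longer, against minutes for a loading. Frictional heating, with a coefficient of 0.05 at 0.1 m/s, amounts to about 5 mW, which the oil and temperature-controlled holder readily remove.

Averaging two sweeps gives one curve per loading, and four loadings give a sound mean for each of the three lots per oil. A single casting limits differences in pin stiffness, while random order keeps drift from systematically favouring either sample.

Handle the sweeps as written: drop the first as running-in and average the second and third. For two neat refined oils, confidence in this treatment is high.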